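If you studied mobile DNA, you would naturally assume that a stretch carried along by a jumping element must be reasonably long, and traceable to one spot in the genome. So you would require both. But real passengers can be just nine bases long, or shared among several copies, and your catalogue would omit them.

Notice what is general here. When we make the usual appearance of a thing into an entry requirement, we lose its unusual forms, and what remains seems to prove us right. Let's try that on a drug discovery proposal.

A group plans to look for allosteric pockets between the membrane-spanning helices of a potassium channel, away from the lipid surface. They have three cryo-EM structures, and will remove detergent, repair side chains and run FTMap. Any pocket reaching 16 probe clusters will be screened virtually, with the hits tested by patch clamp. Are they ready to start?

Their minimum count works like our minimum length. A small but useful pocket would never reach the patch clamp, so nobody would discover the mistake, and the channel would look poorer in sites than it is.

I would hold off. We know that 16, a figure from soluble proteins, doesn't carry over to GPCRs, whose interior allosteric pockets bind potent ligands with as few as 7 to 13 clusters. Probably other cavities take some of the limited probes. A channel's pore might do so too, but that needs checking. Have them map related channels with known interior modulators removed, combine adjacent hot spots, and keep the top three from FTMap or FTSite. If that recovers sites which 16 rejects, they should shortlist by rank.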